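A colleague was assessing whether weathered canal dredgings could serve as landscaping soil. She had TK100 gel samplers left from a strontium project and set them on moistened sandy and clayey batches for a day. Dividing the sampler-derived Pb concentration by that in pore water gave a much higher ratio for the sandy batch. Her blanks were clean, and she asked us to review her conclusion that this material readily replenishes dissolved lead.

Such readings arise as a resin draws Pb through a gel and the solids replace some of what is removed. TK100, however, also sends protons back, which probably release Pb that would otherwise stay sorbed. Readings can be around three to ten times those from Chelex, with weakly buffered material most at risk. Blanks cannot reveal this because the extra Pb comes from the sample.

She should run Chelex and TK100 side by side on both batches. Multiply each eluate concentration by the combined binding layer and eluate volume, then divide by the appropriate recovery to get the mass M. Calculate cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D the diffusion coefficient, A the window area and t the time. Dividing by pore water Pb gives R.

Her verdict should follow the Chelex R, for which about 0.2 means limited replenishment. Meanwhile, her ratios are upper bounds that no fixed factor can correct. The effect is uncertain in dredgings, so she should also measure acid buffering and compare contact-surface pH with bulk pH. Her TK100 stock remains useful for Sr and isotope work.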